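Does a yeast colony that fails a repair test really lack the repair? In some reporters, mending a DNA break rebuilds a nutritional gene, and growth on selective plates is the score. Yet mutant colonies can hold the correct sequence and not grow. The reason is unknown, but sequencing exposes the undercount.

Making a product and displaying its expected consequence are separate achievements, and scoring the second can miss the first.

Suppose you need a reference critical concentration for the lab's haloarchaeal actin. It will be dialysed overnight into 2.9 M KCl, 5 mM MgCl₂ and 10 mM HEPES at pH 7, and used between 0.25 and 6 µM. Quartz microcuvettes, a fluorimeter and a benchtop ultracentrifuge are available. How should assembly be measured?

Filaments are the product here. Pelleting, like sequencing, tests for them fairly directly, whereas scattering, like growth, may fail to follow and make good protein look inert. The cases share only that logic. At least one haloarchaeal actin can sediment with ATP while showing no right-angle signal unless a crowding agent is present, which probably acts by bundling it.

1. Incubate a PEG-free series with 2.5 mM MgATP for three hours at 37 °C, and spin at about 436,000 × g for 30 minutes. Take the x-intercept of pelleted against total protein.
2. Pilot scattering with 17.6% PEG 8000 and 3 mM MgATP, including ADP and protein-free controls.
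3. Read the PEG series at 315 nm after three hours, subtract blanks and fit the breakpoint.
4. Expect the two estimates to be close, and record both as apparent.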